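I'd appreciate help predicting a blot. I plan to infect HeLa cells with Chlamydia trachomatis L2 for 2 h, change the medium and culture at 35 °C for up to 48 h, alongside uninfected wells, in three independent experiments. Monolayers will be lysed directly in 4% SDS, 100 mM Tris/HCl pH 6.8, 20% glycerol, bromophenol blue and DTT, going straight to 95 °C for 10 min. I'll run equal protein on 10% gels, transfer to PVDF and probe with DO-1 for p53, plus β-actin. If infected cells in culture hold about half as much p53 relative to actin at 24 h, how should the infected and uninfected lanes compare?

The blot will reflect the cultures provided that the ratio of p53 to actin survives harvesting. The main threat in Chlamydia-infected cells is the bacterial protease CPAF, which remains active in mild detergent lysates and can digest host proteins after the cells are broken. Such digestion would affect only infected samples and could exaggerate a real decrease. It needs time under conditions in which the enzyme stays folded, however. Direct lysis in 4% SDS with DTT, followed immediately by heating to 95 °C, leaves very little opportunity, with no trypsinization, pelleting or incubation on ice. Substantial additional loss is therefore unlikely. Preheating the buffer would shorten the window further.

Equal total protein also means slightly less host protein in infected lanes, because bacteria contribute to the total. This lowers p53 and actin together, so it cancels in their ratio. It may make actin somewhat fainter, particularly by 48 h, but does not change the normalized prediction at 24 h.

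Finally, HeLa cells keep p53 low through HPV18 E6-driven degradation, so halving it could bring the band close to background. DO-1 can ordinarily detect HeLa p53 with adequate loading and sensitive detection. This mainly calls for separate exposures, so that p53 is measurable and the much stronger actin signal is unsaturated.

At 24 h, the infected lanes should show a band at about 53 kDa with roughly half the intensity of the time-matched uninfected band after normalization to actin. Actin, at about 42 kDa, should be similar or slightly weaker in infected lanes. The p53 band should be reduced but still present, and with this lysis procedure the difference can reasonably be attributed to the cells as they were in culture. The stated assumption does not fix the size of the difference at 48 h.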